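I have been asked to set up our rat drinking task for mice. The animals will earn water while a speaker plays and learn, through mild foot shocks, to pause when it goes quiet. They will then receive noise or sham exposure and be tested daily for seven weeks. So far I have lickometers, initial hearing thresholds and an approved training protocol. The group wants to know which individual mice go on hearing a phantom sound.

A learned pause lasts only while something maintains it. If I stop shocking after exposure, mice with no tinnitus should drift back to licking in silence, and I will mislabel them. I do worry about teaching affected mice to treat their tinnitus as silence, but in rats the signal can survive sparse punishment. My main decision is therefore to keep each animal's final schedule and current throughout, shams included.

I will start from the rat design, shuffling about 200 sound and 50 silent trials of eight seconds each, with five bands my mice can hear. Every third lick during sound earns water, and silence never does.

For each mouse, I need the weakest one-second shock that interrupts spout contact. I cannot assume that the rat range of 0.25–0.75 mA transfers. The first two seconds of silence stay free of shock. From final training onward, no more than half of silent licks are punished, up to twice per preceding band and ten times per session.

I will divide silent licks by silent trials for each preceding band, after dropping lick-free runs that begin during sound, since those suggest inactivity. The top of four stable baseline sessions becomes my cutoff. A lasting case must consistently exceed it in at least one band through weeks five to seven, because early positives often remit.

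My checks are that shams stay within the cutoff, sound licking holds steady, and positives and negatives have similar hearing thresholds. I will also challenge negatives with salicylate against saline. In rats, 350 mg/kg intraperitoneally should raise silent licking at three hours, with recovery within five days, but I must confirm a suitable mouse dose.

The evidence comes from male rats, without independent verification of tinnitus, and relearning remains possible. I will pilot sham stability and the salicylate response before committing the cohort.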